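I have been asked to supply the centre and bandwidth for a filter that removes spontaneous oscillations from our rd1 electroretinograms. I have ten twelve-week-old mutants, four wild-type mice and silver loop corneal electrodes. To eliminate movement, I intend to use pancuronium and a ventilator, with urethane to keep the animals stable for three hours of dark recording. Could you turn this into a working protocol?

Replace the urethane with intraperitoneal ketamine (87.5 mg/kg) plus xylazine (10 mg/kg), and add no benzodiazepine. Urethane would hand you a filter near 7-8 Hz and barely 1 Hz wide, because it alters the oscillation itself. With ketamine/xylazine, the peak sits at 10-15 Hz, in keeping with isolated retina, and is about 5 Hz wide even in a paralysed mouse on a ventilator.

Start 10% ketamine top-ups within the hour. Spontaneous breathing is adequate for rd1, so you can probably skip pancuronium. If you need it, first establish the top-up schedule without paralysis, secure surgical anaesthesia and ventilation, then give 0.4 mg/kg intraperitoneally. Track heart rate throughout and deepen anaesthesia at any hint of arousal.

Average clean five-second spectra per eye, and fit background plus Gaussians to log power. Take the median centre, probably 11-13 Hz. Stretch the median width (2.355 standard deviations) to cover the variation in centres, allowing at least 5 Hz. Your wild types should show no such peak. Supporting data are few and include no awake mice, so make both settings adjustable.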